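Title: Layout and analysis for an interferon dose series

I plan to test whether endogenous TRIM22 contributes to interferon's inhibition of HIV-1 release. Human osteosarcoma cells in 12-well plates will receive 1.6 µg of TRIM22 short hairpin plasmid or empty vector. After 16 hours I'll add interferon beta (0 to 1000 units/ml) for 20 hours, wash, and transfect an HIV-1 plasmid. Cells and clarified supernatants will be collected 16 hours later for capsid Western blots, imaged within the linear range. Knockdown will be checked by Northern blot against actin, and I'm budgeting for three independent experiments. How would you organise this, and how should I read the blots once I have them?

I'll start with what the hairpin does besides depleting TRIM22. It can compete for the microRNA machinery or trigger innate signalling, neither of which empty vector reproduces. Innate activation would tend to strengthen inhibition, and a general change in virus output should show up without interferon. To mimic the expected result, the hairpin must selectively weaken the interferon response. Silencing an unintended gene could do that, although I think it less likely than the intended effect, and the Northern cannot distinguish them.

The plasmid DNA and transfection reagent also stress cells, but both arms receive equal amounts. Cells that miss the hairpin but take up HIV-1 would dilute the effect, so a negative result is weak if knockdown is modest.

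Interferon itself can reduce plasmid expression and translation, and washing will not reverse that state. At the top doses this could be substantial, so less supernatant capsid need not mean impaired release. The cell blots let me separate these effects. Clarification leaves soluble capsid behind in the supernatant, but leakage should be minor after 16 hours if the monolayers remain healthy.

I would go ahead with one plate per experiment, running both plasmids across six doses, such as 0, 10, 30, 100, 300 and 1000 units/ml, with a matching plate for RNA. I'd blot both arms together, include a cellular loading control, and calculate release as supernatant capsid divided by supernatant capsid plus total cellular Gag, correcting for the fractions loaded. Each arm is then normalised to its own zero-interferon value. If knockdown blunts TRIM22 induction and flattens the fall in release while cellular Gag stays comparable, that supports a contribution from TRIM22. Parallel losses of cellular and released Gag instead indicate reduced production. Before naming TRIM22 definitively, I'd confirm one informative dose with a second hairpin alongside a non-targeting one.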